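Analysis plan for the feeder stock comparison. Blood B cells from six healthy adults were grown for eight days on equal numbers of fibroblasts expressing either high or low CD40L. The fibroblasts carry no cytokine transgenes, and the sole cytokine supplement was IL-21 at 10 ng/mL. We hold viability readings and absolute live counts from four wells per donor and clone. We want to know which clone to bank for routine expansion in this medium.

A hasty report would overstate precision by counting wells as independent donors, but it would miss no hidden IL-4 effect. That problem arises when IL-4 accompanies IL-21: even 1 ng/mL can lower survival and yield, especially with high CD40L. Feeders must then be compared separately with and without it, and IgE cultures are best started on plentiful low expressers.

These wells received only IL-21, so the ordinary paired comparison applies. We will average replicates, calculate each donor's high-minus-low difference in log count and viability, and report means with 95% confidence intervals. We will bank whichever clone performs better.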